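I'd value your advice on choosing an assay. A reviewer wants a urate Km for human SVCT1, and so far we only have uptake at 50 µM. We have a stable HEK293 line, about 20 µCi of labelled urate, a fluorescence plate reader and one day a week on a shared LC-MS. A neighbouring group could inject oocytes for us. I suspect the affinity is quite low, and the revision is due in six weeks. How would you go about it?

I'd use the stable line with labelled urate diluted in cold substrate. Solubility will probably limit you before the label does, so plan the curve at pH 10, where urate dissolves better and brief SVCT1 uptake is about the same as at 7.4.

1. In week one, confirm this with five-minute uptakes of 10 µM urate in sodium-matched buffers at pH 7.4 and 10 (20 mM CAPS), subtracting parental uptake at each. If uptake changes substantially or cells lift, stay at 7.4.
2. Establish the linear period over 1 to 15 minutes at your lowest and highest concentrations, using poly-D-lysine-coated 24-well plates at 37 °C. Aim for five minutes or less.
3. Choose eight concentrations from 50 µM to about 1.5 mM, going higher only if it stays dissolved. Make urate fresh in dilute NaOH, check the final pH and keep sodium constant.
4. Run triplicates with matched parental cells on three separate days. At 0.1 µCi in 250 µL per well, those 144 wells use about 14 µCi, leaving some for pilots. Include the tracer in your concentrations.
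5. Subtract parental uptake and fit the Michaelis-Menten equation, reporting confidence intervals. State the pH, since Km and Vmax could both shift without changing tracer uptake. Aim to finish by week four.

If the pilot counts are too low, switch to LC-MS with an isotope-labelled internal standard, batching frozen extracts for your weekly slot. Oocytes are better if HEK293 background is the problem, so ask your neighbours about dates now. A fluorescent uricase assay is cheap, but lysate interference makes it my last choice.

If the curve hasn't approached saturation at the solubility limit, report a lower bound for Km. Urate inhibition of ascorbate uptake at pH 7.4 would provide a useful check on physiological affinity.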